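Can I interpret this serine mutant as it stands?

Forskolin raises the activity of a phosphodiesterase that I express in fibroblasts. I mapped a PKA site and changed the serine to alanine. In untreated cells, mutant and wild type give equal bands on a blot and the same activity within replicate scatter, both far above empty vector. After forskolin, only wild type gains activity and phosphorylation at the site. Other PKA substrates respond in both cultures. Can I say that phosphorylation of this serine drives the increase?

Best answer: Yes, your data support that reading, and you can keep the alanine mutant.

A missing response misleads when the substitution has disabled the enzyme, because a dead enzyme cannot respond to anything. Alanine reportedly does this at Ser-505 of phospholipase D1, where glutamine blocks phosphorylation but spares resting activity, making S505Q the useful mutant. That evidence covers only one site, but it is a reason to build both replacements when starting on an untested serine and to choose by resting activity.

You already have the measurement that decides the matter. At equal expression, your untreated mutant matches wild type, and both stand well clear of background. The fraction of activity retained, (mutant − vector)/(wild type − vector), is therefore about one. Alanine has left your enzyme working, so there is no need to repeat the experiment with glutamine.

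Your controls also show that PKA was activated and that the mutant lost phosphorylation at the site. Write up the comparison as planned, giving absolute activities alongside fold changes.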